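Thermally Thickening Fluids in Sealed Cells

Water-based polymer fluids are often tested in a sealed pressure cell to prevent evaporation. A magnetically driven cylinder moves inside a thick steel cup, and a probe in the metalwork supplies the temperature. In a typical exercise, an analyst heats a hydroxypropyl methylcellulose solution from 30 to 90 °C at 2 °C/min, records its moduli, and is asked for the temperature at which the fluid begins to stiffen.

Both the fluid and the probe take time to follow the heater. During a steady ramp,

reading − fluid temperature ≈ heating rate × (fluid lag time − probe lag time).

The familiar assumption that rapid heating overstates a transition considers only the first lag. If the probe is slower by 45 seconds, a ramp of 2 °C/min instead understates it by 1.5 °C. Probe delay is a plausible but unconfirmed cause of low readings, and experience across laboratories is inconsistent, so each cell needs its own check.

Measure the onset at several rates spanning about 0.2–2 °C/min, reloading each time because associations disperse slowly. The trend gives the direction of the error, and the level region at slow rates gives the value to report. If there is no level region, slow down further. Where a port permits, verify the offset with an immersed thermocouple. Trends from a separate turbidity instrument cannot supply the correction.

The initial rise in G′ may reflect association preceding both gelation and clouding. Assign a gel point only where isothermal sweeps give a frequency-independent tan δ.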